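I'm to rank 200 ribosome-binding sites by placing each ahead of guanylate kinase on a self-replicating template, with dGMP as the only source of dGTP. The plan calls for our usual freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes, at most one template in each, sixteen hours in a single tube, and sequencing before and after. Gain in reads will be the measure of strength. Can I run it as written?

The score depends on something that, once made, no longer needs its maker. Such a signal can turn up where the source is missing, and the source gets the credit anyway. I'm reminded of fungal nuclei that stay green while a GFP-tagged transcription factor is destroyed, because the tag survives. That gap is one of time, and mine would be one of place.

A template is copied with whatever dGTP is around, whoever made it. In this membrane, templates unable to replicate alone do amplify among producers, probably because nucleotides leak despite their charge. Loading them singly won't stop that. My weak sites would borrow from the strong ones, the range would shrink, and I could call a useless site moderate.

So it isn't ready. I'll make a batch with 30 mol% cholesterol, scaling the phospholipids down in proportion. That level is only a starting point, and I expect partial protection. For both membranes I'll encapsulate active and inactive templates separately, then incubate replicates alone and mixed 1:1 after the final thaw, with external DNase. Template-specific qPCR should show how much the inactive DNA gains from company. The library goes into whichever membrane best separates the two and still leaves enough DNA to sequence.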